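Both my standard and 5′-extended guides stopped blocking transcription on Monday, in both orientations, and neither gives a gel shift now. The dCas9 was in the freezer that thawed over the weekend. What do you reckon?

The dCas9 most likely died in the thaw. Losing the gel shift with both guide types and both orientations points to a shared component, and dCas9 can aggregate when left warm. I'd borrow or order fresh protein today.

The causes worth considering, in order, are these:

1. The protein is inactive or has precipitated. Spin an aliquot cold at top speed for ten minutes and compare the total and supernatant by SDS-PAGE. Loss of the 160 kDa band from the supernatant indicates aggregation, and smaller bands indicate proteolysis. Either calls for replacement, and a normal band does not prove that it is active.
2. The guides have degraded, particularly if they shared that freezer or were diluted in the same water. Run about 100 ng of each on a 10% urea gel, and replace any that smear.
3. A shared buffer is wrong or contaminated with RNase. This mainly matters if you made a new batch on Monday, and fresh buffer will settle it.

The quickest test is one gel shift with old and known-good dCas9, each paired with your guide and an unaffected one. Use fresh buffer with 5 mM magnesium, load 100 nM protein with 150 nM guide for ten minutes at room temperature, then add 10 nM DNA for 20 minutes at 37 °C. Include a DNA-only lane. Failure that follows the old protein or old guide identifies the culprit. If everything shifts, blame Monday's buffer, and if nothing does, check the DNA and gel conditions.

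If you can't get new protein promptly, titrate the cleared supernatant up to five or ten times your usual concentration, keeping guide in excess. Any surviving activity may do for pilots, but I wouldn't use it for quantitative comparisons, because incomplete occupancy looks like readthrough. If your RNA polymerase was in that freezer too, check its run-off yield before the next big experiment.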